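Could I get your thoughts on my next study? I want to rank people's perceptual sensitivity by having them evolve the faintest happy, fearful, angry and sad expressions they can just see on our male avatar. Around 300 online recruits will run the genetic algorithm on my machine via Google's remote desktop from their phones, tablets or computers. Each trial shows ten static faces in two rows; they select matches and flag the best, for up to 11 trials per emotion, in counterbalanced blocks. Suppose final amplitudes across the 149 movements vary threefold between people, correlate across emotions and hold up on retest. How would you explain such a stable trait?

A faint expression is visible only if its small displacements survive the display and reach the eye. With ten faces on screen, each might span roughly two or three degrees on a phone and six to eight on a monitor. Remote desktop rescaling and compression can remove further detail. Near threshold, a two- or threefold difference in image size could demand a substantial compensating increase in amplitude, comparable to the reported spread. Each person will probably use the same device for every emotion and the retest, so this would also produce both correlations.

Response criterion is another substantial contributor. Participants decide what counts as just visible, and a cautious person will consistently choose stronger expressions than a liberal one with identical sensitivity. Nothing in the task checks whether they can actually detect them.

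The likeliest explanation is therefore a stable mixture of viewing setup and criterion, with an unknown contribution from perception, and the amplitudes should not be used to rank sensitivity. Presentation should use locally rendered faces at calibrated size and distance, with a forced-choice test against neutral faces. Retesting a subset on one common display, and on both phone and monitor, would show how much of the ranking belongs to the person.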